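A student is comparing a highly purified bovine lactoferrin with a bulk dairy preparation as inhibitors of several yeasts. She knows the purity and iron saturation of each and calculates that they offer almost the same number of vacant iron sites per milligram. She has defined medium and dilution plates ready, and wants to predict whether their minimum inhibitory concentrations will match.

**1. What should she measure before predicting?**

She should measure fragment content, using SDS-PAGE at about 2 and 100 μg per lane and then MALDI-TOF. Overloading reveals minor fragments that her calculation ignores. Largely intact protein can be some 16 times weaker than fragment-rich material, even after iron removal, although that estimate rests on few products.

**2. How can she distinguish source from iron?**

She splits each product three ways. One portion stays untreated. Another is dialysed against pH 3 citrate and then water, for a day apiece. The last receives ferric nitrilotriacetate at two irons per protein and is dialysed. After remeasuring protein and determining iron by ICP-MS, she tests all six together up to 1,024 μg/ml. Differences beyond twofold indicate iron effects within a product, and source effects between depleted products.

**3. Suppose the dairy material stays active after dialysis but fails once loaded. Are fragments ruled out?**

No. Fragments can stay inside the bag, and iron-loaded lactoferrin resists the cleavage that releases peptides. She must test size fractions or a controlled digest of intact protein to settle their role.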